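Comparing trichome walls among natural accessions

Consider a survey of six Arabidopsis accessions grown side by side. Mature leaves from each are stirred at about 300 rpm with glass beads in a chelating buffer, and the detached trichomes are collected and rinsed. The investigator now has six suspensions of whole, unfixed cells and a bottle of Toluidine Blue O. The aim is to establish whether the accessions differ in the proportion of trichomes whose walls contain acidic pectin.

Most workers would begin with the brief stain used for tissue sections and count the coloured cells after a few minutes. With stirred trichomes, this can overlook the majority of pectin-positive cells. The speed of staining depends on the manner of isolation: about five minutes is sufficient after vortexing, but about an hour is needed after gentle stirring. Cells that escape injury are thought to admit dye more slowly, although the mechanism has not been demonstrated.

A sound survey starts with the same agitation method, speed and duration for every accession. Equal 20 µL volumes of rinsed suspension and 0.02% (w/v) aqueous dye are mixed to give 0.01%. The closed tubes then stand for 60 minutes at room temperature, protected from light. A vortexed sample accompanies them to show that the reagent is active.

Because the one-hour figure has only qualitative support, the reference accession and a few contrasting ones are first sampled at 5, 30, 60 and 120 minutes. A single time on the plateau of all their staining curves is adopted for the survey.

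Specimens are mounted in aqueous liquid and viewed by brightfield. Each whole trichome is assigned to the pink-purple, blue-green, mixed or faint/unstained class, and each tally is divided by the number of trichomes inspected. Omitting unstained cells, or judging fractured ends alone, risks measuring breakage instead of composition. An abundance of pale cells calls for more time in dye before any appeal to natural variation or pectin loss into the buffer. Ruthenium Red, which shows no evident dependence on the isolation method, provides corroboration.

Pink-purple colour, whether continuous or speckled, signifies acidic pectin. An absence of blue-green leaves open the possibility of traces of lignin, for which a permanganate-based test is appropriate. Adherent clumps are disregarded as probable leaf debris. Other species, other dye formulations, and fixed, permeabilised or sectioned specimens require their own timings.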